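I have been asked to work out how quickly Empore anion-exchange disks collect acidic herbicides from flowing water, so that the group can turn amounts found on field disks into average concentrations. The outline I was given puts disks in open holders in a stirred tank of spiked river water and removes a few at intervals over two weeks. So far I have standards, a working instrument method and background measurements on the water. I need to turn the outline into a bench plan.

Before choosing time points, I need to ask whether the disks will last. Uncovered ones take up herbicide faster, but in brisk river water they can begin to break down after about a week. Half my series could be difficult even to process, and cleaning up extracts cannot repair a disk. I will keep bare disks for screening over one to four days and calibrate with a 0.2 µm polyethersulfone membrane in place. The one-week limit rests on narrow evidence and its cause is unknown, so I would try spares in our water before trusting any longer bare exposure.

1. I will soak the membranes in methanol overnight and rinse them. The disks get acetone, methanol, water, 1 M sodium hydroxide and water, and must then stay wet.
2. To check recovery, I will elute spiked, dried disks with 10 mL of 9:1 ethyl acetate/acetic acid, removing all the acetic acid before methylation. Acids with pKa near 2 may recover poorly.
3. I will replace the tank water before the samplers clear about 10% of it, measuring concentrations on both sides of each change.
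4. For each compound, I will fit accumulated mass to M(t) = M∞(1 − exp(−kt)), where M∞ is the plateau, and take ln(2)/k as the half-time.
5. I will regress mass on time up to that point. The slope divided by mean water concentration is the sampling rate, Rs.
6. Field averages then follow from M/(Rs × t). I will log each disk's condition and compare replicates.

An intact disk can still be left out too long. Even under a membrane, some compounds get halfway to equilibrium in about six days. I will go past a half-time only if later points barely alter the slope, because once uptake flattens the formula reads low.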